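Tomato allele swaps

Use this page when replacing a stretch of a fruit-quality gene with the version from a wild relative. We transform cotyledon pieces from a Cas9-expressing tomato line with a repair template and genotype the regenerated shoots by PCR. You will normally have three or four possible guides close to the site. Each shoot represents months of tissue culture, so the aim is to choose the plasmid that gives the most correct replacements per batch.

1. Measure indels for each guide separately in about twenty transformants of the recipient line, since performance depends on the Cas9 background.

2. Begin with the top guide in a single cassette. If it is already efficient, further cassettes of any guide may bring no extra cutting and can cost you most of your precise swaps.

3. Amplify from outside both homology arms and sequence the full-length product to confirm the swap. Tally these shoots apart from junction positives, which can remain common even when precise yield collapses.

4. Stay with one cassette if a few percent of shoots are precise. If yield is poor, try the second-ranked guide alone or three to four cassettes, because difficult sites may benefit.

5. Plan on 3/p independent shoots, where p is the precise fraction. This gives about a 95% chance of at least one.

6. Run any new design beside the original and compare precise counts by Fisher's exact test. This advice comes from a small Arabidopsis evidence base, other labs report mixed outcomes, and it needs checking in tomato.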